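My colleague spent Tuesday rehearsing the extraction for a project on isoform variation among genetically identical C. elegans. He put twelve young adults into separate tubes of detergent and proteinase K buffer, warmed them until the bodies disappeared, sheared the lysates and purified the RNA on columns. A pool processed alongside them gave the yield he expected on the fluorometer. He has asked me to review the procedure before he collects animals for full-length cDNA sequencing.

Remove the warm digestion and bead-mill each intact worm immediately in guanidine lysis buffer, then purify on the column. Incubation with detergent and proteinase K can substantially degrade RNA, and shearing afterward cannot undo that. The fluorometer offers no reassurance because the damage leaves yield unchanged. Milling alone should recover a similar amount, essentially intact, avoiding shortened cDNAs that resemble variation between animals. Integrity is hard to verify in one worm, so first check milled pools of about 30 by capillary electrophoresis, aiming for an RNA Quality Number of at least 8.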